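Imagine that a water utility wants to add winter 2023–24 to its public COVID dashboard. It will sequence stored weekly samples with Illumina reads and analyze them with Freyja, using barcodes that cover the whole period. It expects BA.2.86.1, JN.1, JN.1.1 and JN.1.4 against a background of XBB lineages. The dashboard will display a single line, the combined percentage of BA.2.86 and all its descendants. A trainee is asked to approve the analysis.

A hasty review would reject Freyja on seeing so many close relatives, wrongly assuming that errors in their separate shares must spoil the dashboard's figure.

**1. When does Freyja's handling of close relatives cause trouble?**

It causes trouble when the answer depends on telling them apart. Fitting one root barcode per lineage shifts abundance between SARS-CoV-2 neighbors even in well-covered samples, and can return a child without its common parent. Chances are that this comes from real genomes differing from their root and sharing some mutations with a neighbor. A chart of JN.1 against JN.1.4 would call for WEPP, which selects, prunes and refits haplotypes from a complete, current tree before they are summed by lineage.

**2. Does that trouble reach this dashboard?**

It does not, because the only published number is the total for a clade containing all the confusable neighbors. If the fit wrongly moves an amount x from JN.1 to JN.1.4, their contribution becomes (JN.1 − x) + (JN.1.4 + x), which is unchanged. The XBB background differs from this clade by dozens of mutations and is readily distinguished. Any exchanges among XBB lineages stay outside the total.

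**3. How should the analysis proceed?**

The ordinary workflow is enough:

1. Align the reads to the reference, trim primers, filter low-quality bases and check coverage.
2. Run Freyja's variants step to obtain allele frequencies and depths.
3. Run its demix step with the barcodes covering that winter.
4. Add the abundances of BA.2.86 and every descendant, including those with aliased names such as JN.1.
5. Plot that sum for each week, leaving the individual sublineage estimates off the dashboard.

The trainee should approve the Freyja analysis and publish the combined line as planned.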